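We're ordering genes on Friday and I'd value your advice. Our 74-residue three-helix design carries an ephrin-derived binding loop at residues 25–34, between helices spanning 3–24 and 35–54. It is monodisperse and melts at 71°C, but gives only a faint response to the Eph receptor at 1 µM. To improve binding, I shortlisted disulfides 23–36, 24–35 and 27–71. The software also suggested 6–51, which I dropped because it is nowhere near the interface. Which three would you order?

Order 6–51, 27–71 and whichever junction pair has better geometry. Your two junction pairs test almost the same idea, whereas 6–51 closes the other end of the loop-bearing helices. Such a tether can outperform bonds beside the motif, with gains exceeding tenfold. Melting at 71°C does not show that those helices sit at the angle the receptor needs, and restraining one end of a stiff helix can move the other. This rests on few observations, which is why you should keep all three locations.

Before ordering, check for Cβ distances of about 3.5–4.5 Å and χ3 near ±90°. Make sure residue 27 neither touches the receptor nor shapes the loop.

Purify the monomers and run them with the parent from 5 nM to 50 µM. Follow with twofold dilutions around each estimated KD, extending dissociation as needed. Advance the tightest, slowest-releasing variant, even if another melts higher. To judge how much room remains, compare it with the natural ephrin mutated at the contacts your design leaves out.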